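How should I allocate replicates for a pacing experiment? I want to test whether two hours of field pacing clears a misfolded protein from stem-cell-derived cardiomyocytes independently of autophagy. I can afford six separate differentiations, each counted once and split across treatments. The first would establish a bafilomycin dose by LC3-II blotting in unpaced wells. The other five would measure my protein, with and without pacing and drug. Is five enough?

The usual objection is that sister wells aren't independent replicates, but you already count each differentiation only once.

Look instead at what the first batch can certify. It tests a blocker without the intervention that the blocker must later withstand. Whenever an intervention weakens a block, every replicate shares the fault, and more replicates just make the misleading answer more precise.

Electrical stimulation can largely erase bafilomycin's LC3-II signal in a neuroblastoma line. That finding is thinly supported and unexplained, so pacing may or may not do likewise in heart cells. If it does, five batches could agree that your protein falls despite the drug, and you would announce an autophagy-independent route without grounds.

Spend the first batch on all four combinations of vehicle or bafilomycin with sham or pacing, using cells that express your protein. Leave the drug in throughout, and collect the moment pacing ends. After normalizing LC3-II to a loading control, confirm a rise with drug in sham wells. Then divide the drug-minus-vehicle difference under pacing by the same difference under sham, and repeat that measurement in later batches. A ratio well below one, relative to its scatter, means that the block is unverified and needs attention before you spend more cells. If it stays near one, use the variation in your protein measurements to judge whether five is enough.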